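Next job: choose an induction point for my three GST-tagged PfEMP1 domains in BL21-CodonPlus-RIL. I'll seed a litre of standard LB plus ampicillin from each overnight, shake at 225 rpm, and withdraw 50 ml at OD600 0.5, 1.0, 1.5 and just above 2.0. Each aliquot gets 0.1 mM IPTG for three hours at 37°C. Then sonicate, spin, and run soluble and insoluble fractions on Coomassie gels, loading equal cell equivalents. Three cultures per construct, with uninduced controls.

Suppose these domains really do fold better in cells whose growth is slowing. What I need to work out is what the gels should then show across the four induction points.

Your four aliquots differ in their medium as well as their growth rate. LB is poorly buffered and turns alkaline as cells consume amino acids, so the later samples may finish at roughly pH 8 or a little above. However, these domains fold in the cytoplasm, which E. coli holds near pH 7.5 over that external range. The drift would have to overwhelm that regulation or carry into the lysate to alter solubility directly. Neither is likely if you pellet the cells and sonicate them in the same buffer.

Equal cell equivalents cancel differences in biomass, but they don't cancel differences in synthesis per cell. Late cultures may make less fusion protein, so a fainter insoluble band alone would not demonstrate better folding. Because you are running both fractions, you can compare soluble with soluble plus insoluble at each point. The later pellets will also be bigger, so resuspend to the same cell density to keep sonication comparable. Poorer lysis of those pellets would tend to hide your effect, and would show up as ordinary host proteins accumulating in the insoluble lane.

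If slowing growth really helps, you should see the fusion band, at the domain's mass plus about 26 kDa and faint or absent without IPTG, shift towards the soluble fraction as induction gets later. Expect it mostly in the pellet at OD600 0.5, with a rising soluble share through 1.0 and 1.5 and the highest share just above 2.0. The steps needn't be even, since the early aliquots also slow down during their three hours, and the three domains may improve by different amounts. Total fusion per cell may fall at the last point. Go ahead as planned, and choose for each construct the point giving the most full-length soluble protein per millilitre of culture, which is the soluble band intensity scaled by harvest density.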